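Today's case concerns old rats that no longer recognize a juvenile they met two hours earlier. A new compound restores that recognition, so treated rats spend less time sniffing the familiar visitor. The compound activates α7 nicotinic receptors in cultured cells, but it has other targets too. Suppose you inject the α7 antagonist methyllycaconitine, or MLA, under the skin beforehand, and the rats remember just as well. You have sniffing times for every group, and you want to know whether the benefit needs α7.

An antagonist can only test the receptors it reaches. Under simple competition, occupying a fraction f of them raises the agonist concentration you need by 1/(1 − f). MLA enters the brain poorly, and in mice even 10 mg/kg may occupy only about a sixth of brain α7 receptors. That is a 1.2-fold shift, and some agonists need under a fifth of the receptors to improve memory. Your rats could behave this way whether or not α7 matters.

So the step that counts most is choosing your blocker by measured brain occupancy. Try NS-6740, which enters the brain well and desensitizes α7 while barely opening the channel. In mice, expect near saturation at 10 mg/kg subcutaneously, for a shift of roughly fiftyfold.

First, confirm in vitro that it inhibits your compound's α7 currents. Check the other targets too, since micromolar NS-6740 inhibits 5-HT3A receptors.

Next, measure occupancy yourself. The MLA estimate is thinly supported, laboratories have had mixed results, and rats may differ. Use about four separate animals per dose, with your behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract the nonspecific binding that remains with excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Make sure it holds across incubation times, because dissociation makes it read low.

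Then give a nearly saturating dose about ten minutes before a low, reliably effective dose of your compound. Show that the blocker alone alters neither recognition nor exploration, and that it stops a known α7 agonist on that schedule.

Now a lost benefit supports α7, and a surviving benefit counts against it. Because NS-6740 may spare signaling that bypasses the channel, knockouts make a useful second test. Until you have verified blockade, call your negative result inconclusive.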